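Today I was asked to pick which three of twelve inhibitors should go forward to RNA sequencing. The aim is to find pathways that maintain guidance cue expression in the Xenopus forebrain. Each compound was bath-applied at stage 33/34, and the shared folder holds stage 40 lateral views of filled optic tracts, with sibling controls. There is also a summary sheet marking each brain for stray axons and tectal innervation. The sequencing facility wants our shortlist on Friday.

My shortlist depends on what counts as a hit, and this sheet could discard the compounds we want. Losing cues can leave many axons stopped at the mid-diencephalic turn while the others innervate the tectum, with none straying. Those brains would be marked normal.

I will therefore rescore all twelve blind, fixing landmarks, edges and search range from controls. For each good fill, I will divide the widest post-turn width by the width at the turn, both taken across the tract. Complete arrest at the turn scores zero, and failure to reach it is counted apart. Controls should sit around 1. I will rank compounds by their drop relative to siblings, keeping misrouting as a separate reason for selection.

Before nominating any, I will verify real downstream thinning and endings at the turn. The ratio's advantage has little direct testing, so I will inspect images wherever it disagrees with the sheet.

Bath treatment also reaches the axons themselves. Similar narrowing after electroporating a dominant-negative into the brain, sparing the eye, would justify sequencing that tissue, as would reduced sema3a or slit1.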